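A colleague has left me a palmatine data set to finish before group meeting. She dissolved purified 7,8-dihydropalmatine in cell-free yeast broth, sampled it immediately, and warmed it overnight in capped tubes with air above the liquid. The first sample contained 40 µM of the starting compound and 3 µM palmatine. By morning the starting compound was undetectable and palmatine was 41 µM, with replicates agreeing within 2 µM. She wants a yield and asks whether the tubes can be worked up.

A rushed calculation of 41/40 would put the yield above 100% by counting palmatine that was present at the outset. With the routine baseline correction, I get (41 − 3)/40, or 95%.

Can I also trust the vanished starting peak as an endpoint? I could not if she had used tetrahydropalmatine. That compound must give up four electrons, and its peak goes at the first step, apparently leaving partly oxidized material that keeps supplying palmatine for many hours. Such a broth needs something like 36 hours at 98 °C, with product followed until it stops rising.

Her starting compound, however, is 7,8-dihydropalmatine. It is only one two-electron oxidation from palmatine and converts readily in medium. Her readings fit that picture, since 40 µM went and 38 µM arrived, a gap no larger than the scatter. There is no hidden stock of intermediate to wait for.

I will report a net yield of about 95% with its replicate error and tell her to work up the tubes today.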